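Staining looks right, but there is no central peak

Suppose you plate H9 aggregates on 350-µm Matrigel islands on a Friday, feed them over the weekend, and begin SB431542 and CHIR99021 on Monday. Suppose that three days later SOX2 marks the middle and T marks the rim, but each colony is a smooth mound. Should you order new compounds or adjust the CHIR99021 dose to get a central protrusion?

Look first at how much of each island was covered on Monday. A weekend of growth can fill the pattern, and islands that are full at induction mostly produce domes. Such colonies usually still place SOX2 and T correctly, so good staining does not clear the starting density.

Confirm the shape in a confocal side view. A dome curves across the entire colony, while a protrusion stands above a base that stays flat. Then review any pictures taken before the medium switch. Unbroken discs point to coverage as the thing to fix ahead of the reagents.

For the repeat, seed about 250,000 cells per well of a 12-well plate, refresh the mTeSR1 next morning, and begin induction that same afternoon. Photograph the islands to confirm that some matrix remains exposed. Anything from half covered to not quite full is a reasonable start, and cultures that close overnight need fewer cells.

Keep SB431542 at 10 µM and CHIR99021 at 3 µM, and move seeding to the day before induction.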